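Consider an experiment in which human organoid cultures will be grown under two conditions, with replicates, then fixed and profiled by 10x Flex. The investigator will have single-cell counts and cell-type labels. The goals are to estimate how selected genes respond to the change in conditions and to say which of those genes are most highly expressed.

Flex counts arise from gene-specific probes. Model probe i's normalized signal as aᵢx, where x is transcript abundance and aᵢ is its yield. The default gene value is then S = (a₁ + a₂ + a₃)x for three probes.

In pancreatic organoid cultures, one term can supply nearly everything, and S conceals this. Efficiency differences are the likely, untested cause, with isoforms and cross-binding also possible.

If yields stay constant across conditions, S₂/S₁ = x₂/x₁, and every probe should give that ratio. This suggests the check. Pool each probe's raw counts by cell type and sample, compare totals, and then compare normalized fold changes. Agreement supports keeping the sums. Disagreement beyond replicate scatter calls for another assay, as do probes too sparse to judge or signal clearly above ambient in cells that should be negative.

Between different genes, the yields need not cancel. Dropping probes below 20% of their gene's best mean and averaging the remainder is workable, but leaves unknown yields and has no demonstrated advantage. Therefore, keep sums for concordant fold changes, and confirm gene rankings with another assay.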